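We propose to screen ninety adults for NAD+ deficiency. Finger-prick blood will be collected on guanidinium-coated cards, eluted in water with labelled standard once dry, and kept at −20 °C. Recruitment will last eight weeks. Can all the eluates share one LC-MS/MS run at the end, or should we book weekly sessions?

Decay on the cards is the obvious concern, but prompt elution answers it.

The wait recalls other preparations that alter with time, such as protein droplets that grow harder to dissolve. Such drift requires something still able to react or rearrange. With other cards, enzymes probably supply that activity: NAD+ falls on the paper but can rise about 1.5- to 2.7-fold in frozen water eluates, so high readings cannot exclude deficiency unless acetonitrile was added to 67% beforehand.

Your cards carry guanidinium, a protein denaturant, and their water eluates hold steady for about ten weeks. One run is fine.

1. Elute and freeze as drafted.
2. Run everything together when recruitment closes, in random order.
3. Interpret the readings against your usual threshold.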